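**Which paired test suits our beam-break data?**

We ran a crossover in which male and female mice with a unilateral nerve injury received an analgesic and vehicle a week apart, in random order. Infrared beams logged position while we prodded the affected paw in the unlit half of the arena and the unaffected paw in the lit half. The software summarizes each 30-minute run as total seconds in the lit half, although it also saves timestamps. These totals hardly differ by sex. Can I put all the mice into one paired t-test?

**Best answer:** What stands out is that you have one total per run, which cannot show whether anyone learned. Males may move progressively into the light on vehicle while females stay put, yet finish with similar totals. Pairing does not fix that. A sex without avoidance contributes differences near zero and drags down your estimate.

Use the timestamps to rebuild six five-minute percentages per run, and score each run as final minus initial. Now examine only the vehicle runs, separately by sex. You want an overall preference for the unlit half, rising traces in most mice, and a confidence interval supporting a positive mean score. Inspect each week too, since learning may carry over.

Where a sex passes, analyze within-mouse differences between drug and vehicle scores, allowing for period, and give an interval. Where it fails, plot the runs and say the drug's effect is inconclusive. Merge the sexes only when both pass and look alike.

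Support for a female-specific failure is slim, so make no assumption about which sex will pass in your arena.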